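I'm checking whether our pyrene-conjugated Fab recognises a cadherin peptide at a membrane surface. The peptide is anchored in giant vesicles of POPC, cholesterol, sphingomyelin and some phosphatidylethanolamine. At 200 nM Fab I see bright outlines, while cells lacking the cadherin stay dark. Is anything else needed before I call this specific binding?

Yes. Those outlines could be pyrene binding lipid, which cholesterol and phosphatidylethanolamine encourage. Your cells probably escape through their sugar coat, so give the vesicles an equivalent. Leave out the peptide, include DSPE-PEG2000 at 0 to 5 mol%, and stain at 200 nM. Use the minimum that reduces outline-to-background intensity to that of unconjugated Fab. It may be around 3 mol%, but precedent is slim, so trust your titration. Then restore the peptide. Call binding specific if outlines return with the intact epitope and not with an alanine-substituted, nonbinding version.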